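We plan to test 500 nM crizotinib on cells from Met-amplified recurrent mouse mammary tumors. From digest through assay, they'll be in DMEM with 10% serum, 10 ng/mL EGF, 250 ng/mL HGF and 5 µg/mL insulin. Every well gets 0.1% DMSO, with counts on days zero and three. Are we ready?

Many would ask about solvent toxicity, but your DMSO is matched. The subtler issue is that cells removed from tissue can lose the input that makes an effect visible. Mutant heart muscle, for example, can beat steadily under an adrenaline-like drug yet erratically when its nerves fire.

For that to mislead you, an input must be missing. Met-amplified cells deprived of their ligand, HGF, can stall and so look insensitive to inhibitors, although results across labs are mixed and each line needs checking. Your recipe supplies that ligand throughout, so starvation isn't in play. Go ahead as written, and read the drug's effect against the control growth that your two counts already check.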